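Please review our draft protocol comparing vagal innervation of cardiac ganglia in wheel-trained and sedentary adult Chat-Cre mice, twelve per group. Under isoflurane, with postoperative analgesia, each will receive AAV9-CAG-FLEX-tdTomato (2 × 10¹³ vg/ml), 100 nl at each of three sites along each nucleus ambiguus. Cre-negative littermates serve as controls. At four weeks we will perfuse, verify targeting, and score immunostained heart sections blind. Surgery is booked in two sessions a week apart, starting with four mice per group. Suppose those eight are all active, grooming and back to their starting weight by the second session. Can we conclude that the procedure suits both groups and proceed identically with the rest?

Normal activity, grooming and weight at one week tell me that both groups tolerated the anaesthesia and six brainstem injections. Serious bleeding, swelling or needle damage should have shown by then. But a week's recovery clears a procedure only if the main insult happens at surgery and then fades. Here, AAV expression will keep building for roughly three to four weeks.

Each side receives 300 nl at 2 × 10¹³ vg/ml, or 6 × 10⁹ genomes, with a strong promoter driving tdTomato. High vector loads and sustained overexpression can injure neurons over weeks. I don't know that this dose crosses that threshold, but I can't place it safely below it.

In many tracing targets, losing some neurons would scarcely affect the animal. In the nucleus ambiguus, Chat-Cre will switch on expression in the motor neurons serving the larynx, pharynx and oesophagus as well as in the cardiac vagal neurons. Three sites on each side are meant to cover the nucleus, leaving no untreated side to compensate. Delayed injury could therefore cause difficulty swallowing, aspiration or airway obstruction in mice that looked well on day seven. Milder injury could strip out the very cardiac terminals being counted.

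The Cre-negative littermates don't reassure me, because they receive the vector but make essentially no tdTomato. Blind scoring and targeting checks cannot prevent the damage either. On the current schedule, the remaining sixteen mice would be injected before the first eight had passed through the period of greatest concern. Waiting costs about three weeks, and both groups remain equally represented in each session.

I would not yet conclude that the procedure suits either group, because delayed bilateral toxicity remains a credible risk. I would postpone the second session until the first eight reach four weeks, following their weight, feeding and breathing against agreed humane endpoints, and examine ambiguus neuron survival in the sections already planned for targeting. If both are satisfactory, I would proceed identically; otherwise, I would lower the dose before injecting more mice.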